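Microscopists tend to trust an antibody against "total" protein to label all of it. In developing mouse heart, however, common antibodies to the adhesion protein vinculin miss a phosphorylated pool in the cytoplasm, possibly because it has a different shape. Anyone who accepts only spots that overlap the total stain throws away real signal.

Plant physiologists can be misled when they feed cells a phenolic compound and measure only that compound. The cells attach sugars to much of it and store the products, which the assay ignores. A cell holding plenty can seem to hold little.

The chemistry differs, but each measurement mistakes "present in another form" for "not there".

**Exercise**

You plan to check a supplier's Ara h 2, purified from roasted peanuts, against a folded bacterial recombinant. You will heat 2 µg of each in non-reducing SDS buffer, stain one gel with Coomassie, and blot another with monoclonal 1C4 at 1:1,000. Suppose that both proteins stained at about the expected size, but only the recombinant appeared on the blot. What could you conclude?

**Solution**

A single selective reagent is being asked to treat two forms alike. Here 1C4 corresponds to the vinculin antibody or the phenolic assay, and the supplier's protein may be the unseen pool. Calling it misidentified or misfolded could mean rejecting a sound product. The recombinant band shows only that the procedure detects the recombinant.

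In fact, authentic material gives this very pattern. The antibody detects folded recombinant with or without reduction, but can miss natural Ara h 2 from roasted peanuts unless it is reduced. The explanation is unknown, and the parallels do not supply one.

Repeat the blot with and without 75 mM DTT, heating at 95 °C for 10 minutes and separating the two sets of lanes. If possible, probe a duplicate with pooled allergic sera at 1:10, followed by anti-IgE. A 1C4 doublet near 16–18 kDa after reduction supports identity even if the non-reduced lane stays empty.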